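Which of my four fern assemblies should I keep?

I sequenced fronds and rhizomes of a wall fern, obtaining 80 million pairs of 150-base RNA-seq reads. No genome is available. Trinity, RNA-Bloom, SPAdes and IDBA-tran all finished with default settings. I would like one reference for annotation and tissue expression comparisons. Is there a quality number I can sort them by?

Best answer: The standard read-based scores reward different properties of an assembly. RSEM-EVAL mostly rewards completeness, and its size penalty lets plenty of duplicates and misassemblies through. TransRate prefers correctness and low duplication, even when genes are in pieces. Sort by the first and Trinity or RNA-Bloom will probably win. Sort by the second and it may well be SPAdes.

That pattern does not appear in every lab, so see whether your own rankings split. Give both programs the same reads, after applying one minimum contig length throughout.

Then ask two independent questions. Are the genes whole? Count complete BUSCOs and known plant proteins nearly spanned by a single contig, since pooled coverage conceals breaks. Are they repeated? Compare duplicated BUSCOs and TransRate's uncovered-base fraction. Ferns often have many real paralogs, so judge the candidates against each other.

For your purpose, I would drop the obviously fragmented or incomplete assemblies and keep the least redundant of those with comparable completeness. Look for chimeras among contigs hitting unrelated proteins, and publish both scores with your reasoning.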